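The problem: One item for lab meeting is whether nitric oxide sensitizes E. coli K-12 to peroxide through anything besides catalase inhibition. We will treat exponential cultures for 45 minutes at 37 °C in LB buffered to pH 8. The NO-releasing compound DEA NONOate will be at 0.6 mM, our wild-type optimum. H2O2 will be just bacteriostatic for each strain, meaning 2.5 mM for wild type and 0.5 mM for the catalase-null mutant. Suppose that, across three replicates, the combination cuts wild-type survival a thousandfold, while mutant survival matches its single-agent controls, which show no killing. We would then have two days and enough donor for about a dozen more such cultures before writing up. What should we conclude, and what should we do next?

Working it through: Your result would fit catalase inhibition as the whole explanation, but the strains differ in peroxide dose as well as genotype, so consider what else that changes.

Donor failure is unlikely. DEA NONOate has a half-life of about two minutes at pH 7.4 and 37 °C, and perhaps eight at pH 8, so release is nearly complete within your exposure. The wild-type killing confirms that it works. Nor is a detection floor hiding anything, since the mutant controls survive.

At about 1.5 NO per donor, you deliver 0.9 mM NO in total. That is roughly 0.36 per peroxide in wild type but 1.8 in the mutant. These are cumulative amounts, since oxygen continually removes NO, but the balance has still shifted fivefold.

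That matters because NO is known to act in both directions. It blocks respiration, which can build up reductants that drive iron-dependent DNA damage, but it also binds iron and intercepts radicals. Your calling 0.6 mM an optimum suggests that more works less well. If the downturn depends on competition with peroxide, the mutant is receiving the equivalent of 3 mM donor in wild type, and its own optimum would lie near 0.12 mM. You could have overshot a real effect.

Alternatively, 0.5 mM peroxide may be too little to kill, especially as the mutant retains the peroxidase Ahp. Equal growth arrest does not guarantee equal DNA damage. I cannot choose confidently between these explanations, but either undermines the negative result.

Fortunately, lower doses cost little donor. Triplicates at 0.06, 0.12 and 0.3 mM, with matching donor-only cultures, consume under five of your twelve portions.

Conclude for now only that this dose pair did not sensitize the mutant. Tomorrow, run that downward titration on the mutant at 0.5 mM peroxide, alongside mutant cultures at 2.5 mM with and without 0.6 mM donor, and count colonies the next day. Killing beyond the single-agent controls would demonstrate a catalase-independent route. If none appears, and 2.5 mM alone reproduces the thousandfold kill, write that catalase inhibition is sufficient under these conditions.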